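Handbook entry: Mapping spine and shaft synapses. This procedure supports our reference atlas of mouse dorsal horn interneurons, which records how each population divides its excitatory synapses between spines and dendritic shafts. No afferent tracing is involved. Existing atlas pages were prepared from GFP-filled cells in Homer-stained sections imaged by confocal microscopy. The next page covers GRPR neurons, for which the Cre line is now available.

The detail that matters is the move to GRPR neurons. Their spines often lack detectable Homer despite normal Homer1 mRNA, so our usual stain would record real synapses as absent.

1. Inject Cre-dependent PSD95-tagRFP virus with the GFP vector and allow about 18 days. This marks postsynaptic sites independently of Homer.
2. Accept only doubly labelled dendrites, because a cell that received GFP alone will appear to have no synapses.
3. Assign each tagRFP punctum to a spine or shaft, then divide spine puncta by all puncta. Both counts must come from the tag, since Homer may miss the two compartments unequally.
4. Co-stain some sections for Homer and score the tagged sites without it, so that readers can judge how the markers differ.
5. Verify that puncta adjoin glutamatergic boutons, and compare spine density against fill-only tissue, because added PSD95 can change the structures being mapped.
6. State the marker on the atlas page, because other pages use Homer and complete detection by the tag is unproven.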